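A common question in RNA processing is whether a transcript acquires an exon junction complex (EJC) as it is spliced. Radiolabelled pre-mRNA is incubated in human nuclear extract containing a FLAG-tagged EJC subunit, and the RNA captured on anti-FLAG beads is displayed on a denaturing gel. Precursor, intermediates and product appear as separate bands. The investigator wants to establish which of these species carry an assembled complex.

The deciding step is to include 1% Empigen BB in the immunoprecipitation. In mild buffer, eIF4A3 can recover RNA on which no EJC has formed, probably through contacts with spliceosomal proteins. Empigen removes this association. Deposited eIF4A3, however, is closed around RNA with ATP and locked by MAGOH–Y14, and that assembly survives without crosslinking. Even Y14, which holds RNA indirectly, still recovers spliced mRNA.

1. Prepare a normal substrate and a 3′ splice-site mutant that stalls before exon ligation. Make each also with a first exon of about 15 nucleotides, which lacks the deposition site 20–24 nucleotides upstream of the junction.
2. Supplement nuclear extract with extract from mammalian cells expressing FLAG-eIF4A3, FLAG-Y14 or the tag alone, then splice for about two hours. Add the baits at the start, since they barely exchange into finished complexes.
3. Halve each reaction without crosslinking. Immunoprecipitate one half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the other, add 1% Empigen during binding and every wash.
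4. Digest with proteinase K, extract the RNA and run it beside about 12% of the input.
5. For each band, calculate recovery = [(pulldown − tag-only background) ÷ input signal] × input fraction loaded. Compare the halves to measure the loss in Empigen.

Both baits should recover spliced and stalled RNA with a full first exon in either buffer. Short-exon stalled RNA should appear only with eIF4A3 in mild buffer, which indicates recruitment without deposition. Short-exon mRNA and an intronless control should remain near background throughout.

This pattern rests on qualitative evidence from one substrate family in human extracts, so measure your own yield. Resistance demonstrates stable assembly without proving that the bait touches RNA. Mutant baits and later-joining factors such as BTZ and UPF3b need separate testing.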